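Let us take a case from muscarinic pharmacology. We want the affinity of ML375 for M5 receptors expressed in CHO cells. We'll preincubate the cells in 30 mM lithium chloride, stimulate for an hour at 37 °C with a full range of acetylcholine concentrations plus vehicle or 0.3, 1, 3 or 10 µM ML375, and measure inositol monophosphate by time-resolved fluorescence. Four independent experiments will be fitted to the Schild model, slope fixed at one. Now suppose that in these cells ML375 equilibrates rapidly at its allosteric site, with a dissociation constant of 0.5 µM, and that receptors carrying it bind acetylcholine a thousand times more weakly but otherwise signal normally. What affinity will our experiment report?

We would expect the experiment to report the true dissociation constant, about 0.5 µM. ML375 makes acetylcholine bind more weakly without altering signalling, so we should see parallel rightward shifts with an unchanged maximum, just as we would with a competitive antagonist.

What could undo this is that an allosteric effect has a ceiling. Once every receptor carries ML375, adding more shifts the curve no further. If we approached that ceiling, our Schild plot would bend, and forcing a slope of one would make us underestimate the affinity. We therefore need to know how close our concentrations bring us.

For a modulator concentration B and dissociation constant K, the competitive model predicts a dose ratio of 1 + B/K. The allosteric model divides this by 1 + B/(1000K), giving a ceiling of a thousandfold. At 0.3, 1, 3 and 10 µM, we obtain competitive dose ratios of 1.6, 3, 7 and 21, against allosteric values of 1.60, 2.99, 6.96 and 20.6. Our largest discrepancy is about 2%, or 0.01 log units, well below the scatter between experiments. We would need concentrations of roughly 100 µM or more before the bend became appreciable.

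Over the range we use, ML375 is effectively indistinguishable from a competitive antagonist, and our first expectation holds. We will report a dissociation constant of about 0.5 µM, or a pKB of about 6.3.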